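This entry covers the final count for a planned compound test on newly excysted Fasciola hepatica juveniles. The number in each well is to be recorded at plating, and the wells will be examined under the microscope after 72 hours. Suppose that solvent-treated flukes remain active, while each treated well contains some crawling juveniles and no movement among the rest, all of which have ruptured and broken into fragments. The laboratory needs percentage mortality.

The usual count treats motionless flukes as dead, which fails when they are merely immobilised. Niclosamide, for example, leaves most cultured Italian-strain juveniles still but staining alive after three days. Here every non-moving fluke has disintegrated, so the usual count is right.

1. Count the crawling juveniles, because clear movement establishes life.
2. Subtract them from the number plated, because counting fragments could score one animal twice.
3. Express the difference as a percentage of those plated, so that wells are comparable.
4. Report this mortality beside the solvent value across replicates, without staining.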